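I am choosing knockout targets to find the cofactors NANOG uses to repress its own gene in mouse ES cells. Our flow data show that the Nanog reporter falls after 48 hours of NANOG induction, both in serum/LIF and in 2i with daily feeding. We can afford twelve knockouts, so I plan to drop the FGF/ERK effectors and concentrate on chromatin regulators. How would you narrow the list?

Keep the ERK effectors for now. The CHIR99021 in 2i lets ERK phosphorylation resume around 8 hours after feeding, so your data do not exclude them. PD0325901 alone keeps it suppressed and can abolish Nanog autorepression.

Before ordering guides, grow cells for two passages in serum/LIF with 1 µM PD0325901. Repeat the assay in biological triplicate beside 2i, verify induction, and compare 1 − (induced/uninduced) using background-subtracted medians. Blot phosphorylated ERK throughout, because this behavior varies between labs. If sustained suppression removes repression, prioritize ERK effectors. Demote them only if repression survives it.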